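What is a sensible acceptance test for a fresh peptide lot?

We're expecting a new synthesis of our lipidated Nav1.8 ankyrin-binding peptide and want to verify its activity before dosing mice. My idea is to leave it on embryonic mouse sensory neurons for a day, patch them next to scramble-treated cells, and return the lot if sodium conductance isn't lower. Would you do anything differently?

Yes, because even a good lot would fail that test. These embryonic neurons show the peptide's conductance reduction, about a third, only after cAMP stimulation. Unstimulated cells show no detectable decrease.

Load them with the new lot or scramble at 30 µM for 24 hours. Right before patching, treat both sets with 250 µM 8-Br-cAMP at 37°C for 30 minutes. Compare maximum whole-cell conductance on the same day, with 500 nM tetrodotoxin in the bath. Accept or return the shipment on the strength of those stimulated recordings.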